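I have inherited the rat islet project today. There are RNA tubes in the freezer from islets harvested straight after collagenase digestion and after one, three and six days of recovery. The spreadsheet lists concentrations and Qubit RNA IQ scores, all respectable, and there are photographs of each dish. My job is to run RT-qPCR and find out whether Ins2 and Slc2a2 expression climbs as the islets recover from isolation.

What else could make those transcripts seem to climb? Fresh islets carry acinar cells full of RNase, and those cells dwindle in culture. If my earliest RNA is the most damaged, improving integrity will look like recovery. With neonatal pig islets I would presume days 0 and 1 degraded, expecting an RNA integrity number (RIN) around 2 to 3. Rat timing may differ, but my early tubes deserve the same suspicion.

The IQ column cannot settle this, because that dye-based score can stay respectable in RNA too broken to amplify well. My priority is therefore to get every tube onto the Bioanalyzer before making cDNA. If it is unavailable, I will run a denaturing gel and look for crisp 28S and 18S bands with no smear. I will also note acinar contamination from the photographs, and record it directly at future harvests.

I will call RIN 7 or above good, 5 to 7 doubtful and under 5 poor. The days I compare must also resemble each other in integrity.

Those limits are conventions, so I will plot raw reference-gene Ct against RIN at equal RNA input and see where Ct starts drifting. A lag of d cycles means (1 + E)^d times less amplifiable template, with E the fractional primer efficiency. At perfect efficiency, three cycles is eightfold. I cannot count on normalization to cancel that, since transcripts decay unequally.

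Failing tubes get dropped or replaced. If both early harvests fail, my baseline becomes the first day that passes. If we must have them, I will use short amplicons and label the results exploratory.

Could we use IQ alone later? The evidence against it is thin, but I would first need IQ, RIN and Ct on the same rat extracts, from intact to ruined. For now I will report RIN by day, list exclusions and mark anything with only IQ as unconfirmed.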